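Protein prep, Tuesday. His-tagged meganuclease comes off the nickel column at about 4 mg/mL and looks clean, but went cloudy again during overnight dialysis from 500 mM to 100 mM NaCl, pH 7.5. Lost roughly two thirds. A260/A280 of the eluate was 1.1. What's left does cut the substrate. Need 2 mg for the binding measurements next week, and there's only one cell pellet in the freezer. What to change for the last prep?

I'll keep the salt high and remove the nucleic acid. An A260/A280 of 1.1 (pure is about 0.6) suggests contamination, which probably worsens precipitation at 100 mM NaCl.

1. Before thawing the pellet, I'll test leftover protein overnight at 200, 300 and 500 mM NaCl, checking that pH 7.5 is a unit away from its pI.
2. I'll lyse with Benzonase and 2 mM MgCl2, then wash the nickel column with 20 volumes containing 1 M NaCl.
3. If the ratio exceeds 0.7 against an imidazole-matched blank, I'll add a heparin column.
4. I'll desalt promptly into the lowest salt that stayed clear (default 500 mM) with 10% glycerol, and freeze aliquots at 1 to 2 mg/mL.

For binding, I'll dilute just before use, including EDTA against residual Benzonase. Tuesday's soluble third is my backup.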